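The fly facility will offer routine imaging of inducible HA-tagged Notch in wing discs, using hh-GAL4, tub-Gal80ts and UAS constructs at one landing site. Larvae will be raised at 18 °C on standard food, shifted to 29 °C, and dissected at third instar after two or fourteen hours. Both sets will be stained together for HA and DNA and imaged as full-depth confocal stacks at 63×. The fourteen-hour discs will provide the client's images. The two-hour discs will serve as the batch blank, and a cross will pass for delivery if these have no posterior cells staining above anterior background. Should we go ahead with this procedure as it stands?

The procedure depends on a healthy cross giving no detectable posterior HA after two hours, so each source of signal needs considering. Nonspecific antibody binding should affect both compartments, and staining the sets together controls batch variation. A common landing site limits position effects. Overexpressed Notch can alter growth and signalling, which matters for interpreting the fourteen-hour images, but it does not determine whether the blank is valid.

The temperature shift does. Moving larvae to 29 °C begins to relieve Gal80 repression as soon as they warm. GAL4 is already present in posterior cells, so induction does not have to wait for the driver to be made. Notch is a large protein, and strong surface staining takes hours to accumulate, but transcription and translation of a cDNA construct can be completed well within two hours. The HA epitope also needs no maturation and is detectable while the protein is still in the endoplasmic reticulum or Golgi. The two-hour discs are therefore an early induction time point.

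They might still look almost empty, since derepression is gradual and its timing depends on how quickly the vials warm. However, the acceptance rule requires that no posterior cell exceed background, and full-depth stacks at 63× are well suited to finding a few early responders. Such cells would be indistinguishable from true leakage at 18 °C. A properly repressed, promptly inducing cross could thus fail, while a sluggish one passes. Whether this happens in most batches or only some cannot be settled from the stated facts, but the test is ambiguous in either case.

The procedure should not go ahead as written, because it carries a real risk of rejecting good crosses for responding to induction. The blank should instead be sibling larvae kept at 18 °C until dissection, matched by developmental stage and stained alongside the fourteen-hour discs.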